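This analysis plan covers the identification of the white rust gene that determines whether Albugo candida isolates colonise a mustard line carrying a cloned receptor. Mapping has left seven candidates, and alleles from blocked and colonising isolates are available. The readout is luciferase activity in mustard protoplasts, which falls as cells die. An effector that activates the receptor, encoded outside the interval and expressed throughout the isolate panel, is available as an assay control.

The customary first screen would express each candidate with the receptor and select those that kill. Used alone, it would discard a suppressor, which has no visible effect until a response is triggered. Because colonising isolates express the control effector, the mapped difference may well be suppression of a shared trigger.

Each allele will therefore be tested from the outset both with receptor and with receptor plus effector. Every preparation will include receptor-only, receptor-plus-effector and matching receptor-free wells. Effector dose will be constant, with neutral DNA replacing absent components. Preparations lacking clear effector-induced death will be repeated.

Rescue will be computed per preparation as (S − D)/(B − D), where B is the receptor-only signal, D is receptor plus effector, and S additionally includes the candidate.

A gene will be called a suppressor if only its colonising allele consistently rescues and neither allele affects baseline. Partial rescue qualifies. Receptor-dependent death specific to the blocked allele will be called recognition. Calls will be checked against panel phenotypes, with other variants listed as untested.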